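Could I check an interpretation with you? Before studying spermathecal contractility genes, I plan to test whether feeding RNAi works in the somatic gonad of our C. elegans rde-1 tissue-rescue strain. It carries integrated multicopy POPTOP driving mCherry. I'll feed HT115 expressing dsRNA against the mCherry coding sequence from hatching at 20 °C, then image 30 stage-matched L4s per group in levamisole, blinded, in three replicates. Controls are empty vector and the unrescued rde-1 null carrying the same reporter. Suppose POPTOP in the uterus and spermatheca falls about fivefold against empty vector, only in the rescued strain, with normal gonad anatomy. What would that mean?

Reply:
The question is whether anything other than RNAi in those cells could produce that pattern. POPTOP reports Wnt signalling through POP-1, so its brightness depends on cell fate and developmental stage, and a delayed or misspecified gonad could look like knockdown. But your trigger targets mCherry, which has no role in that pathway, and your animals are stage-matched with normal anatomy. Small timing differences within L4 are very unlikely to yield a fivefold drop across three blinded replicates.

The multicopy array deserves a thought, because repetitive transgenes can silence spontaneously, and sequences shared with a feeding plasmid can sometimes encourage that. Restoring rde-1 might therefore change baseline expression. However, your comparison is against the same rescued strain on empty vector, which shares the array, bacterial host and plasmid backbone. The additional loss depends on the mCherry insert, and its absence in the null shows that it also requires the rescue.

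Could silencing occur elsewhere, perhaps in the intestine through leaky rescue, and merely show up in the gonad? The mCherry protein stays in the cells that make it, so its message must be reduced in those cells or their precursors. Double-stranded RNA travels between tissues, but the receiving cell still needs RDE-1 to use it, so rescue elsewhere would not readily explain dimming here. Your result wouldn't establish that RNAi is confined to the somatic gonad, but that is a separate claim from the one you are testing. Finally, mCherry is long-lived, which would tend to understate knockdown, and feeding from hatching gives it little chance to accumulate beforehand.

I would read the result just as you hope to: feeding RNAi works in the uterus and spermatheca of your strain, and depends on the restored rde-1. I'd be quite confident of that. Individual contractility genes will differ in how far they are depleted, as in any feeding experiment, but your controls already answer the present question. Run it as designed and, if you see that pattern, go on to your candidates.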